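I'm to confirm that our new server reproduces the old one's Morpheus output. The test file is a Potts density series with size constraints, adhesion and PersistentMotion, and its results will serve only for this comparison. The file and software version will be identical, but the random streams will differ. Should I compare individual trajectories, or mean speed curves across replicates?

These are driven objects with no rule keeping them in one piece, so they may take routes closed to real bodies. Potts cells like these can speed up in crowds, probably by fragmenting through their neighbours, and a connectivity constraint can invert the curve.

That may well happen here. But it would mislead me only if I read the curve as biology, and I'm asking whether two machines execute the same rules alike. Any such artefact should appear equally on both, so the file can stay as it is.

Individual trajectories will diverge with different random streams. I'll compare mean curves, using twenty runs per density on each server and a tolerance fixed beforehand.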